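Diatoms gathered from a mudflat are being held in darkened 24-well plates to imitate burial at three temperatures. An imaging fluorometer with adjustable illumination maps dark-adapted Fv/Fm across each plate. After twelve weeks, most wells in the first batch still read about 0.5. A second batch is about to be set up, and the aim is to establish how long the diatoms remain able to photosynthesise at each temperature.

Consider what the camera records. Weak measuring light gives Fo, with photosystem II centres open, and a saturating flash closes them to give Fm. In Fv/Fm = (Fm − Fo)/Fm, any factor that shrinks both signals equally cancels. A remnant of fluorescing centres can therefore give a normal ratio, whether read through a camera or a cuvette. Moreover, closing centres once requires no sustained electron flow, so 0.5 is compatible with undetectable transport.

Under continuous light, centres reopen only by passing electrons onward. If they cannot, fluorescence F approaches its flash-induced maximum Fm′, and the yield Y = (Fm′ − F)/Fm′ approaches zero. Multiplying by irradiance E, and assuming that the photosystems share light equally, gives relative transport: rETR = 0.5 × Y × E. The test must therefore be a rapid light curve.

1. At setup and every sampling, initially weekly, dark-adapt for a fixed period of five minutes or more and image Fv/Fm.
2. Expose the same wells to about nine increasing 20-second light steps that reach saturation for fresh diatoms, calculating rETR at each.
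3. Where there is a response, fit rETR = E/(aE² + bE + c). Its derivative vanishes at E = √(c/a), so rETRmax = 1/(b + 2√(ac)). Compare this with the initial value.
4. Where there is none, verify the imager with filtered water and active diatoms, then record transport as undetectable.
5. Count pigmented and unpigmented cells, noting collapse and chytrids. This is only a cross-check, because pigment can outlast transport.

It follows that activity claims and photophysiological comparisons among temperatures belong only to dates with measurable transport. The existing maps establish persistent variable fluorescence alone. How soon the measures separate in these diatoms, if ever, is unknown until both are followed. Finally, inactive cells may be dormant, so restore favourable conditions and repeat the curves for at least a week before judging them dead.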